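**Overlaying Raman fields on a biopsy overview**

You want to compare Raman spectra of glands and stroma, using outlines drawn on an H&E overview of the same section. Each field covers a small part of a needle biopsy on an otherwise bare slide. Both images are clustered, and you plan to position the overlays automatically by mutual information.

Plain mutual information (MI) can put small spectral maps on glass, even when glass has its own class, spoiling the comparison. Test a few recognizable fields first. The first remedy to try, though unproven as an improvement alone, is restricted mutual information, which penalizes tissue–background pairings. Label background in both images and maximize MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25. Here m and b are the pixel fractions with background in exactly one image and in both. Omit the last term when b = 0. If your test fields land correctly, overlay the rest this way.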